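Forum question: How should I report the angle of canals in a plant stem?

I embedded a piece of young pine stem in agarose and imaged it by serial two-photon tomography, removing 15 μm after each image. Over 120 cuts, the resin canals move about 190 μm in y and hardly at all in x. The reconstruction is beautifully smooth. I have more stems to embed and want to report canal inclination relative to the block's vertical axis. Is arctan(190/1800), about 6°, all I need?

Best answer: What stands out is that nearly all the movement lies along one instrument axis. Does your blade travel along y? Neighbouring block-face planes can agree within 20 μm while drifting a few hundred microns through the stack. Your entire angle could come from 1.6 μm per cut.

Registering on the canals would remove real inclination along with drift, and stage coordinates miss movement of the block itself. You need spheres, because all their cross-sections share one lateral centre.

1. Mix fluorescent agarose beads about 90 μm across into the agarose around your next stem. Each will span several sections. Aim for a few hundred per plane.
2. Segment the beads in each stitched plane. Fit a radially symmetric profile to get each radius, centre and centre uncertainty σ. Discard poor fits and implausible sizes.
3. Match nearest neighbours between consecutive planes, keeping beads found in at least two physical sections.
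4. For each bead b shared by planes i and j, write r = (y_bi − y_bj) − (d_i − d_j), where d is a plane's offset. Fix one offset at zero and find all the others together by minimising Σr²/(σ_bi² + σ_bj²). Repeat for x.
5. Subtract the offsets. The inclination is arctan[(Δy − Δd_y)/Δz], where Δd_y is the change in offset over the traced depth.
6. Plot the offsets and their uncertainties against depth, and compare any trend with the blade direction. Confirm that beads left out of the fit show no systematic lean after correction.

The drift size I quoted comes from one group's instrument, and pushing by the blade is only a probable cause, so measure your own. Unless your existing stack has an independent reference, its 6° does not establish that the canals lean.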